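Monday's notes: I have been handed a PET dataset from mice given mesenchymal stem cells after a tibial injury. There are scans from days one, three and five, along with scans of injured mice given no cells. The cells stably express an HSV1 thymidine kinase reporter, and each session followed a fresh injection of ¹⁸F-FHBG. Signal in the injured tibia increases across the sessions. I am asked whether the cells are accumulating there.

Rising bone signal makes me pause. With cells preloaded with ⁸⁹Zr-oxine, dying cells spill metal that collects in the skeleton, and I would want deferoxamine given before injection and throughout imaging, or deferiprone for ⁶⁸Ga. But these cells carry a reporter and trap fresh fluorinated tracer at each session. There is no radiometal to escape, so a chelator has nothing to clear. I will proceed normally: draw consistent tibial regions, calculate decay-corrected %ID/g, and compare with the injured mice given no cells. A growing excess supports accumulation of reporter-expressing cells, through either arrival or division.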